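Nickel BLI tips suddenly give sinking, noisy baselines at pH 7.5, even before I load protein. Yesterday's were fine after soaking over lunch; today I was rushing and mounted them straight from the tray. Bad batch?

Probably not. The likeliest cause is the skipped soak. The tips come dry with a protective sucrose coating, and if you mount them straight from the tray, that dissolves and the surface hydrates while you're recording. This gives a sinking, noisy baseline before any protein is involved.

Soak fresh tips for at least 10 minutes in the buffer you'll use for the baseline, with 200 µL per well in a 96-well plate. Then run a baseline for 60 to 120 seconds and load only once it's level. The quickest check is to run one soaked tip and one dry tip from the same tray in the same buffer. If the soaked one behaves like yesterday's, the batch is fine.

If soaked tips still drift, check these in order:

- The buffer may have changed. EDTA strips nickel, and DTT can reduce it, so try plain PBS or HEPES-buffered saline. Keep the soak and run buffers identical, including any detergent or glycerol.
- The buffer or instrument may still be warming up. Bring solutions to run temperature, and give the lamp about an hour if it was switched off.
- A bubble or poorly seated tip may be adding noise. Remount the tip, check that it's fully immersed, and spin the plate or tube briefly.

I'd only suspect the batch if several soaked tips misbehave in fresh, plain buffer while another lot runs flat on the same instrument. In that case, send both sets of traces and the lot number to the supplier.

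Today's tips are probably usable for rough work if they've stayed wet and now give a level baseline, but replace any that dried out after wetting. I'd repeat any measurements taken during the drift, since it varies between tips and won't subtract reliably. On rushed days, put the tips in buffer before you start making dilutions, and they'll be ready when you are.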